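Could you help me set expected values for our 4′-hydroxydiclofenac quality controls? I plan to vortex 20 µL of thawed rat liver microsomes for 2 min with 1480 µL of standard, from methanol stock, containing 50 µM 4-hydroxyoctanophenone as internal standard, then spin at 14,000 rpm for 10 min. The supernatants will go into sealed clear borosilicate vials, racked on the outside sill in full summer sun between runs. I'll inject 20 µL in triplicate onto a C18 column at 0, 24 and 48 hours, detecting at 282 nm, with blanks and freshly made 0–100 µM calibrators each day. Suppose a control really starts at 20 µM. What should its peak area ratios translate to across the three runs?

The sill is the step that matters most. Diclofenac absorbs at the ultraviolet edge of sunlight and loses chloride as it cyclises to carbazole products, with a half-life of roughly minutes to hours in direct summer sun. Your metabolite retains that reactive dichlorodiphenylamine core, and clear borosilicate transmits much of the relevant light. A 15% loss would fail a typical control, and a day outside should far exceed that.

The internal standard won't compensate, because it has different photochemistry, and fresh calibrators won't share the exposure. Residual metabolism is a negligible concern by comparison, since the microsomes are diluted 75-fold and have no added NADPH.

Expect about 20 µM at time zero, a small fraction of that at 24 hours, and less again at 48 hours, quite possibly below quantification. Exact later values need measuring, particularly as photoproducts could overlap the peak or the internal standard could also decline. Keep the target at 20 µM, but store the vials in the dark, preferably refrigerated. All three runs should then read near 20 µM, within a usual 17–23 µM window. If the sunlight is a deliberate stress test, put foil-wrapped vials alongside to separate light from heat.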